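The breaker, I read today, is the proper way to darken a magnet room for deuterium imaging. Lamps turned off at the wall can still add radio noise to the faint signal, probably from power supplies that stay energised.

I also read about Haloferax, a microbe whose uninduced stationary cells can show fluorescent spots as frequently as induced ones. A slight leak of self-assembling protein is probably enough. The mechanisms differ, but each readout notices what an incomplete shutdown leaves behind.

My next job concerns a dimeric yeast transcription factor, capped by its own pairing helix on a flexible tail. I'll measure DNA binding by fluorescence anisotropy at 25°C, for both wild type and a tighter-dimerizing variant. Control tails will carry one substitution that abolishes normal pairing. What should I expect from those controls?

I too am trusting an unmeasured "off", whose remainder could be amplified. The substitution is my wall switch, surviving affinity is my leak, and tethering beside an intact surface could make it count. The controls may lose DNA binding, making real capping look artifactual. The variant could fare worse, since a surface that holds partners better may hold their mimic better.

That's a suspicion here, though point-mutant tails can shut down caspase-9 entirely, probably this way. I'll use a scrambled helix, conserving composition and linker while breaking the contact register. For each protein form separately, I'll require it to match unfused protein at equal concentration before calling the native tail's effect specific.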